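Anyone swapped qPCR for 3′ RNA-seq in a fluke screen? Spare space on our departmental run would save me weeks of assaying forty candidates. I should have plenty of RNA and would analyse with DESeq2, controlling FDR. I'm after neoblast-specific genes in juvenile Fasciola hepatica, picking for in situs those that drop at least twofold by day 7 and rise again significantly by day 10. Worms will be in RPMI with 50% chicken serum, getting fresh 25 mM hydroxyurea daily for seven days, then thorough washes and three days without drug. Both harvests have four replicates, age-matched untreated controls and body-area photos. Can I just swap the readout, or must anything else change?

A neoblast meeting hydroxyurea runs short of deoxynucleotides and stalls as it tries to replicate. Daily replacement keeps it stalled, so drug decay is little concern, and thorough washing should remove such a small, soluble molecule. What the cell does during that week is less certain. If it survives, it may retain its identity transcripts and never show a twofold drop. If it dies, the drop appears, but three days may be too short for survivors to repopulate the worm.

Meanwhile, the rest of the animal is waiting for new cells. Untreated juveniles in 50% chicken serum keep growing and building gut and tegument, while treated ones fall behind. By day 7, a gut transcript that normally climbs with development could be twofold lower in treated worms without ever having been expressed in a neoblast. After washout, growth can resume and that transcript rises. Genes suppressed by drug stress could trace the same pattern.

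With forty chosen candidates, prior biological knowledge would have excluded many such genes. Across the transcriptome that protection disappears, and they could crowd the in situ list. Four replicates and FDR control cannot remove them, because their changes are real. Age-matched controls differ in development as well as treatment, and the photographs record that difference without separating it from drug exposure. RNA supply is ample, and end counting suits a comparison of abundance.

Younger untreated worms offer the missing contrast, since they are small but have active neoblasts. A transcript lost with those cells should be low in treated worms against both control groups, whereas one that merely tracks size should resemble the younger group.

Swap the readout, but add four replicates of untreated worms matched by body area to the day 7 treated group, and require the drop against both controls. Before submitting libraries, run qPCR for two established neoblast markers on the harvested RNA. If they fall and rebound, sequence as planned. If they only fall, abandon the rebound requirement, and if they never fall, use irradiation for depletion instead.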